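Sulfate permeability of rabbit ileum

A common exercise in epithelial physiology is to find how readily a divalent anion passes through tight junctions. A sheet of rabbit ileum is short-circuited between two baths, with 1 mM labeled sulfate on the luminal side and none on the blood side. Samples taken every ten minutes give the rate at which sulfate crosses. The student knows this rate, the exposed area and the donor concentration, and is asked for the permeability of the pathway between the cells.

A hasty division of flux by concentration would credit the junctions with sulfate that traveled through the cells. The ileum has sodium-coupled sulfate carriers, and these cannot be dismissed even if they are saturated. A saturated carrier is working at its maximum rate, which may exceed diffusion down a small gradient.

To separate the routes, mount an adjacent sheet with 1 mM labeled sulfate on the blood side and none in the lumen. Hold both sheets at zero voltage, where passive movement is equal in the two directions. Call the absorptive flux Jab and the reverse flux Jba, and calculate a confidence interval for their ratio across animals.

A narrow interval around one supports passive movement. If Jab is larger, estimate active flux as Jab − Jba and passive permeability as Jba/C, where C is the donor concentration. The hasty answer is too large by the factor Jab/Jba, which exceeds two when carriers dominate.

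Treat Jba/C as an upper estimate, because cellular secretion and edge damage also add to reverse flux. With absorptive data alone, report only apparent total permeability.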